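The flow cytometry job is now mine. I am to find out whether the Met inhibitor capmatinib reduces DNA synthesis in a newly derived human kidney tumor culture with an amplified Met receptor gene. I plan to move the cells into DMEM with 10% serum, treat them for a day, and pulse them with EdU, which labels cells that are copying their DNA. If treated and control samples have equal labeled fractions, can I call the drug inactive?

I can't if both fractions are near zero. The drug can only lower labeling when the controls are cycling, and extra receptor genes don't guarantee that. One Met-amplified line from a recurrent mouse mammary tumor proliferates only when given hepatocyte growth factor (HGF), the protein that activates Met. Serum is no substitute for that line, and the Met inhibitor crizotinib suppresses its HGF-driven growth. If my kidney cells share that need, my plan could hide a working drug.

Findings vary from lab to lab, so I'll ask these cells directly. After washing out any HGF, I'll run solvent and capmatinib, each with and without 250 ng/mL HGF. I'll also count companion wells at the start and after three days, taking log2(final/starting count) as doublings. The two solvent groups will show whether HGF is needed. If neither grows, I'll fix the culture first.

If HGF adds nothing, I'll drop it, and if it only helps, I'll report both conditions. If division depends on it, I'll keep it in and compare EdU fractions between the HGF-fed samples.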